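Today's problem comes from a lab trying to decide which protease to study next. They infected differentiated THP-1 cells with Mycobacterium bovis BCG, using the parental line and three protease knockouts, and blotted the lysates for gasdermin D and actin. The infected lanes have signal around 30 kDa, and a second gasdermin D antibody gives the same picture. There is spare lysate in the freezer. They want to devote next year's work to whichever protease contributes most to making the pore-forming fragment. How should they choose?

Most of you would box the 30 kDa signal and pick the knockout where it falls furthest. But in mycobacteria-infected THP-1 cells, that box can hold two bands, with only one matching the pore-forming fragment. Suppose they start out equal, and a knockout removes just the matching one. You would score a complete loss as a halving. A knockout removing just its neighbor would score the same, and you could spend a year on the wrong enzyme. The second antibody cannot protect you, because it may recognize both.

So make yourself a landmark. Give differentiated THP-1 cells 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. Run that lysate beside your samples, far enough to separate bands 1–2 kDa apart, and expose briefly. Measure only the band level with the landmark, divide by actin, and compare each knockout with its parent, checking that bacterial uptake is similar.

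Expect the upper band to match, but the evidence is limited, so let your own gel decide. Record the other as unassigned.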